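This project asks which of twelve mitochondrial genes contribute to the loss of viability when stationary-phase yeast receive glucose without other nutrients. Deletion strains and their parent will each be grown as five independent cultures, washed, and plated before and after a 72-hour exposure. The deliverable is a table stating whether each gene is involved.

The standard analysis compares strains in 2% glucose alone, which risks classifying strongly protective deletions as having no effect. Survival benefits approaching a thousandfold can disappear at that concentration.

We will therefore titrate the parent at 0, 2, 4, 6, 8, 10, 20 and 110 mM under fixed assay conditions. The primary dose will be the smallest that reaches the killing plateau, with counts above the detection limit. All strains will also receive 110 mM.

Survival, S, will be final divided by initial colony-forming units. The endpoint will be log10(S_deletion / S_parent). We will report it at each dose, together with the difference between doses and 95% confidence intervals. Significance at only one dose will not substitute for that direct comparison.

Hits will be checked by reactive oxygen and propidium iodide staining at one hour. Low-dose supernatants will be assayed to exclude glucose exhaustion.

The table will distinguish protection at both doses, dose-dependent protection and no protection detected. The last category will not establish dispensability, since modest effects may go undetected.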